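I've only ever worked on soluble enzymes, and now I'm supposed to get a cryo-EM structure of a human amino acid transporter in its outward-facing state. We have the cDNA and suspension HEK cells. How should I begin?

Begin with a small expression screen, and work out how you'll hold the transporter outward-facing before scaling up. Look up its family and closest structures first, because some need a partner: LAT1 requires CD98hc, for example, and B0AT1 requires ACE2 or collectrin.

Clone it with cleavable GFP and a Twin-Strep tag at either end, and transfect a few milliliters of cells. After 48 hours, solubilize for an hour at 4 °C in 1% DDM or LMNG with 0.1% cholesteryl hemisuccinate, spin hard, and run size exclusion with fluorescence detection (FSEC). Reading fractions in a plate reader works too. You want a symmetric peak with little in the void. Check that the tagged protein still transports in a cell uptake assay.

Your best route to the outward state is a known inhibitor that binds from outside, kept well above its Kd throughout. Avoid substrate, which encourages cycling, and include sodium if transport is sodium-coupled, since it often favors that state. Heating lysate for ten minutes at several temperatures before FSEC cheaply identifies stabilizing ligands. Without an inhibitor, try mutations known to bias a homolog, or a state-selective nanobody, although raising one takes months.

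Next, grow 2 to 4 L using transfection or BacMam, adding 5 to 10 mM sodium butyrate and dropping to 30 °C the next day. Purify by affinity and size exclusion into about 0.01% GDN. Unlike your enzymes, this protein needs detergent above its critical micelle concentration in every buffer, and is best put on grids the same day. Concentrate to roughly 5 mg/mL with a 100 kDa cutoff to limit detergent buildup.

Collect a small screening dataset and look for helices in the 2D classes. If the protein is under about 100 kDa with little outside the membrane, you may need a Fab for alignment, so start looking early. If it's unstable or comes out inward-facing, try nanodiscs, since lipids can shift the balance.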